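Two tidy peaks appear in the room-temperature magnetic resonance spectrum of red cells loaded with a fluorinated calcium binder, one for free binder and one for its calcium complex. A third form, also carrying calcium and probably attached to protein, is too broad to see. Uptake calculated from the pair is too low.

An immunoblot can look just as complete. With one HA-tagged receptor, anti-HA displays the immature protein but misses the predominant mature form, which an antibody against a second tag reveals. The reason is unknown. What these cases share is a pattern: a clear signal from one state of a molecule conceals silence from another.

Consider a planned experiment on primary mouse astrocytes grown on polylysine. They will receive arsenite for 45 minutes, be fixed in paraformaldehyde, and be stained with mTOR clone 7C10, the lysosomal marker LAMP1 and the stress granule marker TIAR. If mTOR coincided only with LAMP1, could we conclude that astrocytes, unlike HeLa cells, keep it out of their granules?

Again, one readout is being trusted to cover every state. The lysosomal puncta are the tidy peaks or the immature band, and any granule mTOR is the form at risk of going unseen. In arsenite-treated HeLa cells, 7C10 shows lysosomal mTOR, whereas Santa Cruz sc-1549-R shows it in granules, possibly because different epitopes are exposed. For astrocytes this is only a suspicion, but the supposed difference between cell types could come entirely from the antibody.

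To find out, stain matched coverslips with Cell Signaling 7C10 plus LAMP1 and with sc-1549-R plus TIAR, separately because both mTOR antibodies are rabbit. Include untreated astrocytes, and use serum-starved HeLa cells given 0.5 mM arsenite for an hour as a positive control. Astrocyte granule staining that disappears on mTOR knockdown would refute exclusion. If the granules stay dark, stain for mTOR's partner Raptor, and if that is present, screen antibodies against other mTOR epitopes before claiming absence.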